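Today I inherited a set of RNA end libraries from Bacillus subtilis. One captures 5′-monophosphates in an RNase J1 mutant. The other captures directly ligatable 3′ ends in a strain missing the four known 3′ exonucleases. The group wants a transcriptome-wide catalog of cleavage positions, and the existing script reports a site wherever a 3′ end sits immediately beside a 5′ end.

That rule suits RNases Y and III, but I'd lose EndoA and glmS cuts. Their 5′-hydroxyls are invisible to ligation. Without RNase J1, what I see is the product after an unknown activity removes two nucleotides: a monophosphate at +3, with next to nothing at +1, the first base after the cut. Further trimming can add more peaks.

I'll start with positions exceeding 10 reads per million coding-sequence reads and 7.5 times the 90% winsorized mean of the downstream 50 nt, omitting the nearest two. I'll keep unpaired peaks and inspect clusters before merging.

Then I need two more libraries. End-enriched sequencing with cDNA circularization will show 5′ ends regardless of chemistry. Dephosphorylating the exonuclease mutant's RNA before ligation will reveal 3′ ends blocked by 3′ or cyclic phosphates. Where those ends abut and the monophosphate peak lies 2 nt downstream, I'll record the cut at their junction as a probable trimmed hydroxyl end.

Beyond glmS and EndoA, that is an inference. I'll check whether deleting the suspected nuclease removes both ends, relative to local RNA abundance.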